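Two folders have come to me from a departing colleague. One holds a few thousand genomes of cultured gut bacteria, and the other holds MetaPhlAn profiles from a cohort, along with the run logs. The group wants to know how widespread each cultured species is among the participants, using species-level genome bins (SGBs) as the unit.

What I really need is the row in which each organism would appear if someone carried it. Whole-genome similarity only suggests that row. Marker detection determines it, and the two can disagree across a complete bin despite sharing a database. A second whole-genome tool would leave that question open.

I can ask the profiler directly. First I will group genomes by their best FastANI match among the logged release's SGB representatives, requiring over 94% identity and over 30% of fragments matched. Then I will simulate tenfold reads, at the cohort's read length, separately for every rejected genome and a random handful from every group. Nobody has established that a handful suffices, but I can test more to check.

After profiling with the logged version, database and options, I will retain confirmed labels, rename groups that uniformly return another SGB, and resolve inconsistent groups by testing each member. Rejected genomes are rescued whenever MetaPhlAn places them.

Only then will I count carriers, preserving both assignments and revisiting anything often cultured but never detected.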